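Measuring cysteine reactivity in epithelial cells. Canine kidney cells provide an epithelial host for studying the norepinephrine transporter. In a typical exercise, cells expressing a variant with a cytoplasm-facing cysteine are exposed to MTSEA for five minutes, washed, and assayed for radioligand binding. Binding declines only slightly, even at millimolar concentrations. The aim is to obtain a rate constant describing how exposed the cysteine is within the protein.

An immediate fit could label an exposed cysteine as buried, because the plasma membrane can limit delivery even of nominally permeant MTSEA. Remove that barrier first. Repeat the concentration curve with increasing digitonin until further detergent neither deepens inhibition nor lowers the IC50. Express each curve relative to cells given that digitonin dose alone, and verify that these cells still bind ligand specifically. At the lowest dose satisfying both conditions, calculate k = ln(2)/(300 s × IC50), with IC50 in molar units. Determine the dose afresh for each cell line.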